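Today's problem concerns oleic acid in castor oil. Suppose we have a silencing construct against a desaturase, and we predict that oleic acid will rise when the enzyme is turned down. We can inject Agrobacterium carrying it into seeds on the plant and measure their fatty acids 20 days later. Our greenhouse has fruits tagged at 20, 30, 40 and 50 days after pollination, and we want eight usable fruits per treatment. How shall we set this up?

Many of you will pick the youngest fruits, hoping to silence the gene before any oil is made. You would have almost nothing to analyze. Injection at 20 or 30 days causes nearly every seed to abort before harvest, although plenty still look fine in the first week. The oldest seeds hold on better, but they have mostly finished making oil. So pick the 40-day fruits, where synthesis is at its peak.

We use a dilute suspension, at an optical density of 0.2, and put about 300 µL into the endosperm, with a second puncture as a vent. Even so, expect 50–60% of the fruits to be lost. Eight divided by a survival of 0.4 gives twenty to inject, and if only half the survivors express the construct, you need forty.

Treat empty-vector controls at the same age, count abortions in both groups, and verify silencing. Remember that oil already present will mute the change.

Is day 40 exact? No, its support is narrow, and temperature and cultivar shift development. When unsure, try days 35, 40 and 45, and follow them all to harvest.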